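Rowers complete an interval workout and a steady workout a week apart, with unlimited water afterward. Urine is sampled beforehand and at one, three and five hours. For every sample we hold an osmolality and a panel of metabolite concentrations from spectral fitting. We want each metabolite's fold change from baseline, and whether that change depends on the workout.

Write the reported concentration as C = aO + b. Here O is osmolality, a is the metabolite's abundance relative to total solute, and b is whatever does not dilute, such as background. The customary ratio is then C/O = a + b/O.

When b is negligible, the ratio recovers a. When b dominates, the fold change becomes O(baseline)/O(later), which measures dilution alone. Whichever workout causes more dilution will seem to raise the metabolite.

Three rules follow. First, b matters most when O is smallest, so inspect fits there and count unquantifiable values for each time and workout, excluding or restricting unreliable metabolites. Second, an imputed constant is pure b, so censor nondetects, while keeping occasional low measurements flagged. Third, at fixed a, the slope of log C against log O is aO/(aO + b). Plot it, and model log(C/O) where the slope approaches one. Examine flat signals separately without dividing.

Because exercise can change a, check slopes within times and workouts too. The algebra supplies no cutoff, so judge slopes against their uncertainty.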